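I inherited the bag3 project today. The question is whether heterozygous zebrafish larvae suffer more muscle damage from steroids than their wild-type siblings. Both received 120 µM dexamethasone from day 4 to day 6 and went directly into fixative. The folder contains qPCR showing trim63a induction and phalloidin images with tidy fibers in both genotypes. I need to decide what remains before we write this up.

I can't call that a negative yet. Resting larvae probably pull too gently on weakened fibers to detach them. I'll repeat the dosing and finish with an hour at 39 °C to get them swimming, adding tricaine only afterward and fixing immediately. Each genotype needs vehicle and unheated controls, and I'll count detachments blind.

Support for these settings is thin, so I'll first check that treated wild types tear mildly while vehicle larvae stay nearly intact. Both genotypes must also swim comparably. My conclusion will concern susceptibility to detachment under heat.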